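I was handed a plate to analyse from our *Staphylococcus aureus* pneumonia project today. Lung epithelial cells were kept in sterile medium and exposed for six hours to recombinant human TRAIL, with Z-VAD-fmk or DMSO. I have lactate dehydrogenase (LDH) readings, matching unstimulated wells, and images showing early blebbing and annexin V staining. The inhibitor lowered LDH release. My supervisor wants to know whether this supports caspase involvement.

When epithelial cells contain *S. aureus*, I have to remember that Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes similar-looking death. These wells, though, received only a human death ligand in sterile medium. There is no staphopain to inhibit, so bacterial mutants would add nothing.

I will subtract the matching unstimulated readings and calculate protection as 1 − (inhibitor LDH / DMSO LDH). I will then report that the result supports caspase involvement, as expected for TRAIL, with the ordinary caveat about host cathepsins and calpains.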